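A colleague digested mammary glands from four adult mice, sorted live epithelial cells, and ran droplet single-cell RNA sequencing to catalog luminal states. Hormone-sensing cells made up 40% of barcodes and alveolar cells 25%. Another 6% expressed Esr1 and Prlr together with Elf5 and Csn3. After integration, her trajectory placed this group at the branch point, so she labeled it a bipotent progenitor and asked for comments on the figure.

Most people would first consult the loading table, find that chance doublets are too rare to explain the cluster, and accept it. But that table ignores neighbors whose tight junctions survive digestion. These can raise estimated doublet rates to roughly 30%, even after sorting. Her implied rate is the mixed fraction divided by twice the product of the parent fractions: 0.06 / (2 × 0.40 × 0.25) = 30%. The label is premature.

She should cluster each mouse separately and score cell cycle, keeping proliferating clusters. Next she should average normalized expression within each parent, then average those two profiles into a synthetic doublet. The cluster should be removed and reported as putative doublets if all four conditions hold:

1. Its mean profile correlates with the synthetic one at 0.99 or above, and better than with either parent.
2. Its UMI and gene counts exceed both parents'.
3. It has no markers of its own.
4. DoubletFinder calls concentrate there, using a 20% expected rate, pN = 0.25, and pK chosen by sweep.

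These cutoffs are working choices, and rare intermediates remain possible. Claiming one requires seeing both programs within individual cells in tissue.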